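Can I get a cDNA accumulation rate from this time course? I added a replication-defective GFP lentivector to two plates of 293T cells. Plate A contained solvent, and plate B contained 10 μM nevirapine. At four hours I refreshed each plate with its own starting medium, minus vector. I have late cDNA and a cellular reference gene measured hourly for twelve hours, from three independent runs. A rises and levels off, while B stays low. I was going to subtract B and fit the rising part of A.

Yes, that analysis suits your design.

The time to worry about nevirapine and a four-hour medium change is when the change is supposed to start synthesis in previously inhibited cells. Their cDNA production can stay low for hours, so the subsequent slope may reflect recovery from treatment. Your rate comes from plate A, which never received the drug, and plate B remained in it throughout. Neither plate was released from a block, so you have no recovery period to account for.

Proceed as you intended.

1. Convert the qPCR values to copies using your standard curves. Check that the no-template controls are clean and that the points you plan to fit are within the quantifiable range.

2. Divide vector copies by reference gene copies in each sample to correct for DNA input. If you want copies per cell, use the gene's actual copy number in your line, because 293T cells are not diploid.

3. Subtract B from A at each time within each run. B estimates background, including plasmid carried over in the vector stock, along with any small amount of synthesis that escapes the drug. Plot the unsubtracted values too, so readers can see the size of the correction.

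4. Fit corrected signal = intercept + slope × time over the roughly linear rise. Count time from vector addition, leave out the initial delay and the plateau, and use the same rule to choose the window in every run. Check the residuals for obvious curvature.

5. Report the mean and spread of the three slopes. Technical qPCR replicates should be averaged within their sample.

Call the result a net accumulation rate at your vector dose, since it reflects entry, synthesis and DNA loss together. Mention in your methods that free vector was removed at four hours. You do not need additional cultures to answer this question.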